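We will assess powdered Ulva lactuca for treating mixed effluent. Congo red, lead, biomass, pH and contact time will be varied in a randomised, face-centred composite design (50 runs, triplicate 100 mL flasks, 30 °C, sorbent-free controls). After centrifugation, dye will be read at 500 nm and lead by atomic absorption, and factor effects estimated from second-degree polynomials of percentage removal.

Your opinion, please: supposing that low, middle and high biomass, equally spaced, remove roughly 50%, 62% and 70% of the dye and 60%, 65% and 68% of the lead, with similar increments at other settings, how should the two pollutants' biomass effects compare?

Adding Ulva powder adds binding sites, so removal rises, with diminishing gains as less pollutant remains dissolved. A face-centred design samples each factor at three levels. Could a quadratic misrepresent this saturating response? That would matter with a sharp plateau or removal pressed against 100%, but these values bend gently within 50–70%. A quadratic fits three levels exactly, and the increments are similar at other settings, so the comparison is sound.

Biomass should therefore have a positive effect on both pollutants, about 2.5 times larger for dye: 20 percentage points across the tested range, against 8 for lead. In coded units, expect linear coefficients near +10 and +4, with small quadratic terms near −2 and −1.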